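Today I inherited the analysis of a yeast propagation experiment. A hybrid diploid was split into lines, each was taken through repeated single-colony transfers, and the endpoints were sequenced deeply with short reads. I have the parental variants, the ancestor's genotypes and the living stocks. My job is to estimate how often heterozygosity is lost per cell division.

A quick tally could overstate the rate and present genotyping mistakes as tiny gene conversions. I am searching tens of thousands of markers for rare changes, and one set of misaligned reads can make two or three neighbors look homozygous. Even 70x coverage with unique mapping and indel realignment leaves that possible.

So I will start from markers heterozygous in the ancestor and callable throughout, find same-parent runs, and inspect depth for deletions. The key decision is to demand ten SNPs per run before joining any. Anything shorter stays outside the rate unless confirmed another way.

Can I trust ten here? Its support comes from one hybrid and older software, so I should sporulate several of these lines and sequence a complete tetrad from each. All four spores must carry the retained allele for a tract to stand. I will work out the failure fraction at each SNP count and put the threshold where failures stop for good.

Then I can divide accepted tracts by total divisions across comparably sequenced lines. I will show other thresholds too, and note that real short events are missed.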